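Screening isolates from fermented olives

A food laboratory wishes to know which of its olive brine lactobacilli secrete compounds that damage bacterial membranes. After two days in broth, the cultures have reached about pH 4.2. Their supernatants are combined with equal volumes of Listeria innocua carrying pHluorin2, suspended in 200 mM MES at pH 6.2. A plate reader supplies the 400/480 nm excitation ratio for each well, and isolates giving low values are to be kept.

These ratios can both miss producers and create false hits. Even with strong buffer, acidic, lactate-rich supernatant can weaken the fluorescence and abolish both excitation peaks.

Adjust supernatants to pH 6.2 with NaOH before mixing. After 30 minutes, measure 520 nm emission with excitation at 400, 440 and 480 nm. Accept a ratio, however normal it appears, only when F440 lies below the mean of F400 and F480. Otherwise, check the well's pH and retest. How commonly the peaks vanish is uncertain, so compare spectra from raw and neutralized controls.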